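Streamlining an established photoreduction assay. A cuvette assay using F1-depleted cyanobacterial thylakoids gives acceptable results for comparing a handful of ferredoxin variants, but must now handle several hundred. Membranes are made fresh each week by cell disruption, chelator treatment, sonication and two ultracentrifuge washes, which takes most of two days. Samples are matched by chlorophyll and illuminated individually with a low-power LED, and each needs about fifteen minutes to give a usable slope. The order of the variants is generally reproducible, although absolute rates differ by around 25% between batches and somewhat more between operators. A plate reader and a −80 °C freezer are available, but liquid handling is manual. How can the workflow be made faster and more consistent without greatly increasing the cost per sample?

Make one large, frozen membrane batch and run the assay in 96-well plates under an LED array. This removes the weekly preparation and its variability, and lets dozens of samples share one illumination period.

Pool enough membranes for the whole screen plus repeats. At 200 µL and 10 to 20 µg chlorophyll per mL, 2,000 wells need only 4 to 8 mg of chlorophyll. Snap-freeze single-use aliquots at 1 mg per mL or more in buffer with 20 to 25% glycerol, and store them at −80 °C, after checking that a trial aliquot survives thawing. If F1 depletion serves only to uncouple, also test simply washed membranes with a few micromolar gramicidin, which could eliminate the chelator and sonication steps.

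Use a diffused red LED panel on a fixed stand, bright enough to give a slope in three to five minutes without warming the plate. Add master mix with a multichannel pipette in dim light, then alternate 30 to 60 second exposures with reads. For NADPH, use plates that transmit at 340 nm. Run one plate entirely with wild type first to reveal uneven lighting or edge effects.

EDTA strips the light-harvesting phycobilisomes along with F1, which slows rates under a weak LED and may add batch variation that chlorophyll matching misses. If rates stay low under the panel, try incubating thawed membranes with purified phycobilisomes for 20 minutes in darkness at room temperature, then pelleting. This adds an overnight purification, so adopt it only if a trial shows a worthwhile gain.

Keep ferredoxin at or below the concentration giving half the maximal wild-type rate, with other components in excess, because saturation hides affinity differences. Match variants by their iron-sulfur absorbance near 420 nm so that apoprotein doesn't masquerade as poor activity. Duplicates of 40 variants leave 16 wells for wild type, a known weak variant and no-ferredoxin blanks. Expressing blank-corrected rates relative to wild type on the same plate should cancel much of the operator variation.

Confirm that your existing variants rank as they did in cuvettes, then screen the rest and run full concentration curves only on the interesting ones. If freezing proves too damaging, the plate format should still let you finish with one or two fresh batches.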